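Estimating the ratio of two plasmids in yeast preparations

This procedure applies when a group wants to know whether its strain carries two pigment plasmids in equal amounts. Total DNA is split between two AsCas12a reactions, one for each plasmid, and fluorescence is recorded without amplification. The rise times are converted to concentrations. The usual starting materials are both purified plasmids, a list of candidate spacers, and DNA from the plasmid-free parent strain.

1. Score the first eight PAM-adjacent bases of each guide for purines, GC and uracil. Background DNA can delay two guides by severalfold different amounts despite equal numbers of PAM-plus-seed decoys, and this would masquerade as unequal plasmid abundance.
2. For both plasmids, select seeds with roughly five or more purines, then low GC, because these are usually hindered least. Reject pyrimidine-rich seeds, especially uracil-rich ones, which are usually hindered most.
3. Consider decoy counts afterward, mainly for repeats. Counts say nothing about time spent at each site.
4. Assay each purified plasmid in triplicate, with and without parent DNA at the working concentration. Subtract no-target controls and read the time to half-plateau. This check matters because the composition rules have thin support and are untested in AT-rich genomes or with very scarce targets.
5. Compute r = (half-time with parent DNA) / (half-time without). Unequal values mean that buffer standards would distort the plasmid ratio.
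6. Read concentrations from separate standard curves made in parent DNA, since composition ranks guides but cannot predict rates.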